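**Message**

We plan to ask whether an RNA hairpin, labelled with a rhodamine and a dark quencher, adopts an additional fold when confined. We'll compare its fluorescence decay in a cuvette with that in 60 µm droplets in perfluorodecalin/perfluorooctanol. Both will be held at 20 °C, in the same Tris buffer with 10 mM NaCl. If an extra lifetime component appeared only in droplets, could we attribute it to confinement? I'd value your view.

**Reply**

A temperature difference would be the first objection from most referees, and holding both samples at 20 °C answers it. However, making a compartment smaller also brings its contents into contact with a new material. A difference between formats can arise at that contact, and using an identical buffer doesn't control for it, because the buffer may determine how much the contact matters.

Your droplets are thousands of times wider than the RNA, so it is hardly confined, but it can diffuse to the oil boundary. An extra component, fast or slow, might originate there, and you could end up describing a fold that doesn't exist in free solution. So no, that result alone wouldn't support your conclusion.

For a fluorescein/dabcyl DNA hairpin in the same carrier, low salt distorts the droplet decay although salt has no effect in a cuvette. Raising it to 150 mM NaCl removes the distortion. The interface is probably involved, but the mechanism is unresolved, and for your RNA and dye this is only a suspicion.

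To test it, start at 150 mM NaCl in every inlet, and measure 10 mM alongside. Record a cuvette decay at each concentration, since salt may change RNA folding itself. If this artefact is responsible, the gap between formats should close as salt rises. If it persists, titrate higher, then try a better-passivating surfactant and compare again.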